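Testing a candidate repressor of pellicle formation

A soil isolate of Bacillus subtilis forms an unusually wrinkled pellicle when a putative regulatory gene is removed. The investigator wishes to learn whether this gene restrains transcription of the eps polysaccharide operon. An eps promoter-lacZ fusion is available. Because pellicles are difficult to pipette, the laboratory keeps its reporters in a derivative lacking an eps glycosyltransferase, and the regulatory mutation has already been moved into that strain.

A conclusion about normal pellicles must rest on strains with a working matrix pathway. It is tempting to assume that a deletion present in both test and control cancels out. However, blocking polysaccharide synthesis can change a promoter's dependence on a regulator, even when the deleted gene encodes only an enzyme. An apparent repressor may then have almost no effect in matrix-producing cells.

**Design.** Place the identical reporter in wild type, the regulator mutant, the glycosyltransferase mutant and the double mutant. The first two form the deciding comparison. Grow biological replicates of all four together in static pellicle medium, since shaken cultures may regulate the promoter differently.

**Measurement.** Clumps can distort readings from the intact strains. Reasonable precautions are to homogenize the complete culture and confirm agreement between aliquots. Then calculate:

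Miller units = 1000 × (A420 − 1.75 × A550) / (minutes × mL assayed × OD600)

Where aggregates survive, lyse thoroughly and express activity per unit of total lysate protein for every strain.

**Analysis.** For each background, state both the ratio and the absolute change caused by losing the regulator. Fit a two-way ANOVA to log activity, with regulator status and matrix status as factors. The interaction tests whether the ratios differ.

**Interpretation.** Similar effects justify using the easily pipetted strains under the tested conditions. An effect confined to the glycosyltransferase mutant calls for rebuilding the strains to rule out secondary mutations. If it recurs, describe it as specific to that background. When the intact pair shows little change, use deletions and reporters to investigate other components, such as TasA fibers. Needing a polysaccharide does not imply regulating its transcription.

**Limits.** Evidence for such interactions is sparse, and feedback or stress from blocked synthesis remains only a possible cause. The four-strain comparison establishes whether one occurs in a given isolate.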